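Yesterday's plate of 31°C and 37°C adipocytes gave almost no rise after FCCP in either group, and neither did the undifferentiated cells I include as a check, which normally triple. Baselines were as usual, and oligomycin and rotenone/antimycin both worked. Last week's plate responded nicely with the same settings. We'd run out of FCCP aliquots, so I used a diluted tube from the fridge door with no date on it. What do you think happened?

The undated FCCP is almost certainly the culprit. Your control cells failed too, while normal baselines and working inhibitors show that the cells and instrument were fine. Diluted FCCP can lose potency in storage or stick to plastic, and the tube may never have held the concentration you assumed.

Discard it after any comparison you want to make, and prepare a fresh stock from powder, say 10 mM in dry DMSO. Freeze single-use, dated aliquots at minus 20°C, protected from light, and dilute into assay medium on the day. Before spending more adipocytes, test undifferentiated cells with fresh FCCP at your usual dose, half and double, alongside the old tube. If the fresh material restores the tripling and the old doesn't, you have your answer.

If both work, yesterday's problem was probably a dilution slip or failed delivery, so check the arithmetic and, if you still have the cartridge, look for liquid left in the FCCP port. If neither works, confirm the port loading and medium recipe, especially pyruvate and any added BSA or serum, which bind FCCP. Then try a new lot or BAM15.

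Yesterday's basal, ATP-linked and leak values are still usable, but exclude maximal respiration and spare capacity. When you repeat the plate, include a short FCCP titration for both adipocyte groups, since the new stock may differ in strength and their optimal doses may not match.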